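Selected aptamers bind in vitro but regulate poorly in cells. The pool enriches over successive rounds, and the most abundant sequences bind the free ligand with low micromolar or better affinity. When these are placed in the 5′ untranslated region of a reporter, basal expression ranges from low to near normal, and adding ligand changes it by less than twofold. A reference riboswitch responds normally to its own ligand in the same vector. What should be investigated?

The likeliest explanation is that the selection produced binders that do not switch. Regulation usually requires an RNA that is open enough to permit translation without ligand and becomes substantially more stable with it. Abundant sequences are often prefolded, and the useful ones may be rare. The reference riboswitch validates the reporter, but does not show that your ligand enters cells.

Check ligand availability first, because no amount of screening will overcome poor uptake. Run a dose response up to the solubility or toxicity limit, and measure ligand in washed cell extracts by LC-MS if possible. Regulation in a cell-free translation system but not in cells points to uptake, efflux or metabolism. An efflux-deficient strain or a more permeable analogue may help.

Next, measure binding with the actual UTR flanks attached, at growth temperature, in about 150 mM potassium and 0.5 to 1 mM magnesium. Aptamers selected in high magnesium often lose affinity there, and neighbouring sequence can disrupt their fold. Loss caused by the flanks calls for unstructured CAA spacers, while magnesium dependence calls for a few more selection rounds in the cellular buffer.

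Basal expression helps guide redesign. For dim constructs, remove upstream AUGs in a eukaryotic host and weaken the closing stem. For bright, unresponsive ones, strengthen the stem and vary its position. Try near the cap or start codon in yeast, or couple it to ribosome binding site accessibility in bacteria.

If uptake and binding hold up, put most of the effort into screening whole pools in cells. Clone from middle as well as late rounds, include a second fluorescent protein for normalisation, and alternate sorts with and without ligand. A column-selected pool that looks inactive overall can still hold a rare strong switch, so test several hundred individual clones before discarding it. Partially randomise any reproducible hit, even a 1.5-fold one, and rescreen, confirming with a nonbinding mutant.

Should that yield nothing, add a docking sequence and reselect by Capture-SELEX, which favours conformational change, or attach your best binder to a self-cleaving ribozyme through a randomised linker. Capture loses aptamers that bury the docking sequence in their own fold, however well they regulate. How often that costs the best switch is unclear, but if you need maximum regulation in yeast, screen a column-selected pool alongside it.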